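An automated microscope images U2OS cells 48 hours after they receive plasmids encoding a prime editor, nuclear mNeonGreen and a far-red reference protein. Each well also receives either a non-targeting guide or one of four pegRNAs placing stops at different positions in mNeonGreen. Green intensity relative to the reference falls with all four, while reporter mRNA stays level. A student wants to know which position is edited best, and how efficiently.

**1. Which detail would catch an experienced eye?**

The images were taken with the editor still present, and the only control never directs it to mNeonGreen. A targeted nickase can dim a reporter without editing it, even at normal mRNA levels. The intensity drops therefore tend to overestimate editing, and the dimmest well need not be the best edited.

**2. How can the student measure dimming that occurs without the edit?**

She should repeat the plate, also giving each of the four pegRNAs to cells with reverse-transcriptase-free Cas9 H840A. With normalized intensities N for non-targeting, K for nickase and P for editor, each position's background is 1 − K/N. Loss linked to editing is roughly 1 − P/K, provided that effects multiply, both enzymes share the same background and edited copies emit nothing. This estimate is unvalidated and needs checking against sequencing.

**3. Which number settles the choice of position?**

She should deep-sequence each target from sister wells harvested at imaging time, then compare the percentages of aligned reads bearing exactly the intended edit, keeping indels separate. Those percentages are the efficiencies, even if the images suggest more.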